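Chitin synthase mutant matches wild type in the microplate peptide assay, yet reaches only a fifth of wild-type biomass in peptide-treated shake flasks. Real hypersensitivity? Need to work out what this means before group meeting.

It could be real, but for now I'd call it a phenotype specific to shake flasks. The deciding number is the mutant's biomass in untreated flasks. Express each treated culture as a percentage of its own untreated control. If the untreated mutant also reaches only a fifth of wild type, you have a growth defect with no evidence of extra sensitivity. That is the first thing I'd suspect, because chitin synthase mutants can have weak walls and grow poorly with shaking.

If the untreated mutant grows normally, or the gap clearly widens with peptide, there are three main explanations. The peptide may expose a wall weakness that only matters under shear or rapid growth. If this is a filamentous fungus, the mutant may form smaller pellets or dispersed hyphae, leaving more of it exposed. Or the plate may have missed a real difference, since twofold dilutions and late endpoints hide modest shifts, and OD measures mycelium poorly.

Before the meeting, do that normalisation and check that medium, inoculum, peptide stock and growth stage at dosing matched between formats. Compare the plate readings at sub-MIC doses, ideally at early time points. If you still have cultures, photograph them and look under the microscope for swelling, burst cells and differences in pellet size.

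Next, I'd run both strains shaken and static in the same medium, with no peptide and three doses around the current one, in three biological replicates. An antifungal protein added at inoculation can be far more potent in shaken flasks than in static plates. That may not hold for your peptide, but check that the doses partly inhibit wild type in each format, and shift them if not. Match viable inocula, take dry weights before the controls plateau, and test the strain by treatment interaction on log biomass. Extra sensitivity only with shaking, at similar wild-type inhibition, points to shear, aeration or morphology. Rescue by 1 M sorbitol would support wall weakness, and a complemented strain or second independent mutant would tie it to the gene.

For the slide, you could say: "The mutant yields fivefold less biomass in treated flasks but matches wild type in microplates. We are separating peptide sensitivity from a growth defect in shaken culture."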